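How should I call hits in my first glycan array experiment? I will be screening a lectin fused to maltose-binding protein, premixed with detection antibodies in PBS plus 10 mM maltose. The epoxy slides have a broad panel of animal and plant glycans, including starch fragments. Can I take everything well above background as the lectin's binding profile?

A profile made that way could report that your lectin recognizes starch fragments when the binding comes from its tag. Under your conditions, maltose suppresses most MBP signals but leaves some on maltotriose and longer maltodextrins. Because you believe the tag is blocked, the survivors look like real specificity.

Use 10 mM maltotriose instead. With competitor also in the washes, it removes all visible tag signal. For example, incubate the fusion and antibodies for 15 minutes on ice in PBS, pH 7.4, with 0.1% BSA and the maltotriose, then put the mixture on the slide. Washing with 1 mM maltotriose is a reasonable choice, though not an optimized one.

Also run equimolar MBP alone, detected identically, with and without competitor. You should see maltodextrin spots only without it, so discard any that resist blocking. If glucose or α-glucan recognition interests you, test it using MBP-free lectin with no competitor, since maltotriose could inhibit that binding too.

For this screen, call a hit when every replicate spot is positive and the blocked tag control is negative.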